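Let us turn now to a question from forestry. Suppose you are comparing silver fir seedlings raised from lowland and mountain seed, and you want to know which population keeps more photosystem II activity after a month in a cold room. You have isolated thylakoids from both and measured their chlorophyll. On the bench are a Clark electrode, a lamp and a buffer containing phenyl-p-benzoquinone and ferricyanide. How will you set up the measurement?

Purge the chamber to zero oxygen with nitrogen, both before and just after you add the thylakoids. Add them in the dark, and leave the gas running for the ten seconds or so needed to clear the oxygen that enters with them. Then turn it off, seal without bubbles and go straight to a minute of light. Take the early linear slope and call it a net rate, because the oxygen being made can be consumed again.

Why go to this trouble? An electrode sees only the balance of two opposing flows. Pine thylakoids consume oxygen when illuminated, apparently near photosystem I, and cold strengthens that reaction until it can outrun water splitting. Your acceptors do not stop it, and your dark baseline does not contain it. If fir behaves similarly, the population that consumes more oxygen would seem to have the weaker photosystem II.

We cannot assume fir does, because the evidence for purging is narrow and comes from Scots pine. So measure matched aliquots in air as well. If those traces sit lower or turn downward, base your comparison on the purged runs.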